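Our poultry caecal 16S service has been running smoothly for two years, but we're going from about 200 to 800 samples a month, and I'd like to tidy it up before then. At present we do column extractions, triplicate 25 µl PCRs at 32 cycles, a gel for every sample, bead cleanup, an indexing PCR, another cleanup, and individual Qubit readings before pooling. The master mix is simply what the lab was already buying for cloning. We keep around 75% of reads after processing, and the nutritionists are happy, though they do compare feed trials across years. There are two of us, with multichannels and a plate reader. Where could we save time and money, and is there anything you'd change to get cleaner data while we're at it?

Drop to one PCR per sample, since triplicates add little with abundant caecal DNA. Run gels only on controls and a few samples per plate, replace Qubit readings with plate-reader PicoGreen, and pool indexed products before one final bead cleanup. Move to 96-well extraction with the same lysis step, and buy enough unique dual indexes.

For cleaner data, use about 25 cycles on roughly 10 ng, which should reduce errors and chimeras. Your 75% retention is already reasonable. Put a blank and a mock on every plate. Even a high-fidelity cloning mix can make many chimeras, which software only partly removes, so count them against the mock's known sequences. If they stay high, test KAPA HiFi or AccuPrime alongside it, choosing on chimeras, denoised errors and yield.

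Because enzyme, cycling and extraction changes can shift profiles, run about 48 varied samples through both workflows first. Keep the primers, switch once between trials, and archive DNA so older trials can be rerun for comparison.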